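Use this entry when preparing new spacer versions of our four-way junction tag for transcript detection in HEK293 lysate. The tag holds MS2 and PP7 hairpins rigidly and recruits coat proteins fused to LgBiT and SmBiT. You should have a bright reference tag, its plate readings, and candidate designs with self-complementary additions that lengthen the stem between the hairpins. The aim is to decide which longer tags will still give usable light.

1. Fold each whole tag and count the pairs gained over the reference. Expect half the added nucleotides, because the addition forms both strands. Treating every nucleotide as a step doubles the rotation and can invert your ranking.

2. Assign each pair 33 degrees and 0.28 nm, since a helix twists as it lengthens.

3. Rank by angle before length. Additions of roughly 8 to 12 nucleotides lie around a half turn and may be dark. Those of roughly 18 to 22 approach a full turn and should partly recover, because distance costs less than misalignment.

4. Screen a series covering at least 20 added nucleotides. These estimates rest on one scaffold family, so locate your own trough and rebound, and check dark tags for misfolding.

5. Try both hairpin orders before altering linkers. Order can make or break signal, while flexible linkers seldom rescue poor orientation.

6. Titrate RNA and compare matched amounts against no-RNA wells, because excess RNA separates the halves. Single-hairpin and binding-defective controls should remain dark.

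7. Retest neighboring spacers after changing reporters, since bulk can shift the optimum.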